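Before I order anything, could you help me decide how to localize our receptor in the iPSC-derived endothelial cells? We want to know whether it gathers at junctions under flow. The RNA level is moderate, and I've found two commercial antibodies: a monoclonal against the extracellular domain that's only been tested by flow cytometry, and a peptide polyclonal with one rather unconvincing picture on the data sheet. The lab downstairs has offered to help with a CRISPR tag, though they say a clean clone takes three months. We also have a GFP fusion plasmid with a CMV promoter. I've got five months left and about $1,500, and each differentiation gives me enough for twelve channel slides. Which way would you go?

I'd buy the monoclonal. Antibodies that work in flow cytometry usually recognize the native extracellular protein, so it has a good chance on lightly fixed cells, and it shows the endogenous receptor.

Test it on static coverslips to save your channel slides. Try 2, 5 and 10 µg/mL after 10 minutes in 2 to 4% paraformaldehyde without detergent. In parallel, since fixation can hide an epitope, stain live cells for 30 minutes at 4°C, then wash and fix. Add the secondary after fixing to limit antibody-induced clustering. Co-stain for VE-cadherin, and confirm that the signal falls after siRNA knockdown, checked by qPCR. Allow roughly $1,000 for antibodies and siRNA, and a month to decide.

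If it works, run six static and six flow slides from each of three differentiations. Include a general membrane stain and normalize junctional signal to it, because overlapping cell edges make any membrane protein look enriched.

Ask downstairs to design guides now as a backup. Three months for a clone, plus differentiation, leaves little slack, so start editing as soon as both fixed and live staining look poor. I'd choose a small tag such as HA, since antibody detection helps with moderate expression.

Skip the polyclonal. Keep the GFP plasmid for supporting live imaging in the dimmest cells, because CMV overexpression can swamp the localization you're looking for.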